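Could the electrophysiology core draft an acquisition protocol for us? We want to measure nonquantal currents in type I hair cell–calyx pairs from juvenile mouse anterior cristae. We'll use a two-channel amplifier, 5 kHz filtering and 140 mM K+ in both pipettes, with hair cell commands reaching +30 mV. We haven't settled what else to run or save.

We can. In your arrangement, only a seal keeps the stimulating solution away from the membrane that reports the response. When a barrier like that gives way, a recording electrode becomes a delivery device, dosing its surroundings with every pulse.

For you, the dose would probably be K+, pushed onto the calyx by each depolarization. The resulting inward current is graded and time-locked, with fast and slow phases, so you could log transmission from a pair whose hair cell was already lost.

Please save both channels without leak subtraction, and run three things in every block. Begin with ±10 mV hair cell steps around −100 mV, which must show membrane capacity transients and a resistance well above an open pipette's 10 MΩ or so (100 MΩ is only a guide, since standing currents can lower it in an intact cell). Follow with your test steps, which must evoke voltage-gated currents and tails in the hair cell. Finish with a +10 mV step to the calyx.

Flag any evoked calyx response that has symmetric on and off jumps, or a time constant within about 10% of that last step's. Reject any block that fails the hair cell tests, however good its calyx trace looks.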